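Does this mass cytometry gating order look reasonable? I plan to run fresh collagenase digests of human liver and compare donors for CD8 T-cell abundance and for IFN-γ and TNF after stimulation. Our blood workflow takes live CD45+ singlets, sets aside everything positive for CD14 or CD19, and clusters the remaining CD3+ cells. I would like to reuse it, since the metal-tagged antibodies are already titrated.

Your CD8 counts would come out low, with strong cytokine producers selectively missing. In human liver, some real, single CD8 T cells carry CD14, and their share changes with the donor, so the error need not cancel in your comparison.

You already record CD14 on a separate metal. Keep strict singlet gating, identify CD3+CD8+ cells first, and only then plot CD14. Labs disagree on how common these cells are, so compare abundance and cytokine positivity with and without them in your files. Send them into the clustering with the other T cells.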